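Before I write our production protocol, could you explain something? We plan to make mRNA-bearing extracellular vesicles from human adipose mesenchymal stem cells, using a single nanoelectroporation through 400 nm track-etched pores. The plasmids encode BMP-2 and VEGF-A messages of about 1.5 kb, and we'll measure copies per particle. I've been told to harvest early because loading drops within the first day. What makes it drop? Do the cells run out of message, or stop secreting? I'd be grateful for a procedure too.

The cause is unsettled, but neither of your suggestions explains the initial drop. In these cells, mRNA peaks at roughly 8 h in both the cells and their vesicles. Vesicle mRNA then declines steeply while the cellular level stays high past a day, so the message hasn't run out. Particle release is still climbing toward its own peak at roughly 12 h, so secretion hasn't stopped. The mTORC1-autophagy pathway regulates how much these cells release and load, though whether it sets the timing is untested.

The practical consequence is clear. A harvest at 24 h mixes the well-loaded early vesicles with poorly loaded later ones and gives you fewer copies per particle. Collecting across the cargo peak works regardless of the mechanism, so I would write the protocol this way.

1. Have warm α-MEM with 2% exosome-depleted FBS ready before you pulse. Porating in the early evening puts the harvest at a convenient hour the next morning.

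2. Porate once, add that medium immediately and incubate at 37 °C. Record this as time zero. Don't allow an overnight recovery followed by a medium change, which would discard your best vesicles.

3. Remove the medium at 16 h. This span takes in the peaks of both cargo and release, and the vesicles it yields drive protein production in recipient cells.

4. Centrifuge at 2000×g for 30 min to clear cells and debris.

5. Purify by tangential flow filtration followed by size exclusion, both at 4 °C.

6. For your loading figure, count particles and run RT-qPCR on DNase-treated vesicle RNA, including a reaction without reverse transcriptase to reveal residual plasmid.

Operators will be tempted to extend a run that looks productive, so explain that pulsing alone produces a burst of particles, even without plasmid. Specify a harvest at 16 h, however high the cellular expression and particle counts still are.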